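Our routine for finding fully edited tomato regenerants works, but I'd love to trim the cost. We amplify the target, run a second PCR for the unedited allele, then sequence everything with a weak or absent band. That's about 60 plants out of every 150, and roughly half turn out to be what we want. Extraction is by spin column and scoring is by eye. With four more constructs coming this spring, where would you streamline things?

I'd drop the spin columns first, since you pay for those on every plant, and then sequence only as many as you need.

1. Switch to crude extracts in plates. Grind a small punch of young leaf in 50 µl of 0.5 M NaOH, dilute 1:50 in 100 mM Tris pH 8, and use 1 µl per PCR. Compare a dozen against their column preps first, and fall back on an Edwards prep if amplification is patchy.
2. Screen in batches and stop at five or so independent lines per construct, unless you need more. At your hit rate, that means about 25 plants and ten sequencing reactions.
3. Check your old results for absent versus weak bands. If the winners were mostly blanks, sequence those first and hold the rest. Run wild-type and known edited controls on each gel to keep scoring consistent.
4. Sequence the first PCR product in one direction after enzymatic cleanup, and decode it with ICE or TIDE.

I'd keep the second PCR, since it saves 90 reads per 150 plants, though it can miss edited plants whose 1 bp indels still amplify. If many winners give weak bands, hotter annealing or lower MgCl₂ (a narrow window around 0.8 to 1.0 mM) may turn those into clear blanks. Results vary between labs, so test both on wild type and a known 1 bp mutant first. If you need all 600 genotyped, get a quote for pooled, barcoded amplicon sequencing, which would replace both that PCR and Sanger and show chimeras better. Either way, confirm your keepers in the T1.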